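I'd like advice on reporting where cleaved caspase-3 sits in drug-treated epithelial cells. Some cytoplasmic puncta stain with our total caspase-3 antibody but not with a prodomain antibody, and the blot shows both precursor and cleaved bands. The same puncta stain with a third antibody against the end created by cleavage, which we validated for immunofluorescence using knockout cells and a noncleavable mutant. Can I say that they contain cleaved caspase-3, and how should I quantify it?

Yes, you can. A hidden precursor epitope causes trouble when cleavage is inferred solely from one antibody staining where another does not. Your validated third antibody detects the cut end directly in those puncta, so the assignment stands without an additional precursor-only cell line. Segment the puncta in that channel, subtract background, and measure their number and intensity per cell. Keep acquisition settings and thresholds the same for treated and untreated cells, compare means across independent cultures, and report the puncta as containing cleaved caspase-3.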